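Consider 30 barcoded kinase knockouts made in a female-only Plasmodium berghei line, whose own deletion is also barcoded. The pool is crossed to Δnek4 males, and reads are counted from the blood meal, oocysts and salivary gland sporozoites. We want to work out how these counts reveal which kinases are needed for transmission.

First calculate background/(background + target) reads for every stage and replicate. Each mutant carries one barcode of each kind, giving 50%.

For unlinked loci, meiosis produces background-only, double, target-only and unmarked progeny equally. If background carriers have relative success v, their weights are v, v, 1 and 1. Background barcodes total 2v and neutral targets 1 + v, giving 2v/(1 + 3v).

Expecting 50% thus assumes neutrality after fertilization. Δmap2 holds 50% in blood but runs low and erratic in mosquitoes, so prefer Δhap2. Evidence is thin and this mechanism unproven, so pilot your cross.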